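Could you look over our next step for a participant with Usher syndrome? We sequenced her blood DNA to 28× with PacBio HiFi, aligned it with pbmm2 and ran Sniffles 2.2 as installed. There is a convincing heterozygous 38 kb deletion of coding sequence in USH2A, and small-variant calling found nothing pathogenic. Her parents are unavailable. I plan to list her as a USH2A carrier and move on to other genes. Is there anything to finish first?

List her genotype as undetermined until you have examined depth. Sniffles can call one deletion correctly and discard a larger one on the other allele, because candidates over 50 kb must pass a coverage filter that uneven depth can upset. That filter also applies to HiFi reads.

1. Plot binned depth over USH2A and a few megabases on each side. Divide by the diploid baseline. Stretches near 0.5, 1.5 and 2 suggest deletion, duplication and triplication.
2. Repeat the calling with `--long-del-coverage 1.5 --long-dup-coverage 1.1`. These values are permissive, so require depth and junction support for anything new.
3. Judge large gains from the plot or by optical mapping. They can stay uncalled after tuning and realignment, and an overlapping call counts only if its ends match the depth steps.
4. Phase any second variant through the reads, or by optical mapping if they cannot link the two.

Call her a carrier only if the other exons have normal dosage and no credible second variant emerges. Experience with these settings is limited and comes from Nanopore data, so try them on a HiFi sample with a known large deletion.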